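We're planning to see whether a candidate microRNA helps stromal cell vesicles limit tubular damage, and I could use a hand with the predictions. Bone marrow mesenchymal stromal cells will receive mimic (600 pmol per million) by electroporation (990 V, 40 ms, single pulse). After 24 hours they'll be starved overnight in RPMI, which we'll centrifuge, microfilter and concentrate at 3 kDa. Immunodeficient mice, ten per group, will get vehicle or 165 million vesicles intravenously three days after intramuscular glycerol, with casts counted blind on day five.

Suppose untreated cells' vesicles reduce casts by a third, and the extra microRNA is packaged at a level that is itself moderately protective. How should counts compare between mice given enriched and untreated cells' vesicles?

Both vesicle groups receive the same number of particles at the same stage of injury, so the comparison turns on what each vesicle delivers. The enriched preparation also comes from electroporated cells, which raises the question of whether the pulse itself changes vesicle quality. To cancel the microRNA's benefit, it would have to remove a substantial part of their native activity. That is unlikely here. Membranes reseal within minutes of a single pulse, the cells recover for 24 hours, and changing to RPMI removes most early debris and free mimic. The vesicles you collect are released afterwards and never experience the field.

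The enriched vesicles should therefore retain their usual protection and add that of the microRNA. With two thirds of the casts remaining after ordinary vesicles, there is room for improvement, although how clearly ten mice per group resolve it will depend on the scatter.

Expect moderately fewer casts with enriched vesicles. As a rough illustration, if vehicle scores 100 and untreated cells' vesicles score 67, enriched vesicles might score 45 to 55.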